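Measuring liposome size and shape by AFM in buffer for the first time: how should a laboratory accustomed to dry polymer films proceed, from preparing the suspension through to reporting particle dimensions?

Start with a sturdy practice sample, keep it wet throughout, and use far less force than on polymer films.

1. Extrude DPPC, or DPPC with 30 to 40% cholesterol, through 100 nm pores at about 55 °C. Use filtered 10 mM HEPES with 150 mM NaCl, pH 7.4, and check the size by DLS.
2. Dilute to 0.01 to 0.1 mg/mL in the same buffer to avoid osmotic stress.
3. Adsorb onto freshly cleaved mica for 10 to 20 minutes, then rinse by gentle buffer exchange. For anionic liposomes, coat first with 0.001 to 0.01% polylysine. Fluid liposomes often burst into patches 4 to 5 nm high, so tether those through about 1% biotinylated lipid to streptavidin on a passivated surface.
4. Calibrate a nitride cantilever of about 0.1 N/m and allow 30 minutes for settling.
5. Image in force-controlled mode near 100 pN, or by gentle tapping, using 2 µm fields, 512 pixels and about 1 Hz. Rescan to check for damage, and image a blank.
6. Mask particles before flattening, then measure at least 100 to 200 across three preparations.

Report distributions of height, tip-corrected width and their ratio, along with substrate, force and tip radius. Adsorption flattens liposomes, so also give the sphere diameter with equivalent membrane area. This cannot recover liposomes that burst or never bound, so compare with DLS, remembering that it overweights large particles. If coverage is sparse and the large ones are missing, try another surface. For undistorted shape, use cryo-EM.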